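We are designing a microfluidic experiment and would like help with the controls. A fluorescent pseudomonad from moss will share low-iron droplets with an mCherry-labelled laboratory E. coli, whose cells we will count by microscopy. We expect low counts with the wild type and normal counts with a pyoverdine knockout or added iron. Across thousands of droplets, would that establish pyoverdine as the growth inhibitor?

More droplets will improve precision, but they cannot identify the molecule. Both interventions silence pyoverdine synthesis and would also remove anything that relies on it. On iron-poor agar, Pseudomonas putida W15Oct28 loses antagonism this way although pyoverdine alone does not explain its activity, probably because a separate antimicrobial depends on the pathway. Your strain and format need their own check.

Begin by estimating the pyoverdine concentration in wild-type droplets against a purified standard. Matching it is essential, since an excessive dose could inhibit even if the natural level does not.

Next, encapsulate E. coli in the same medium with that concentration of HPLC-checked pyoverdine, with and without the knockout. Make companion droplets containing iron-loaded pyoverdine or solvent.

Accept iron sequestration if pyoverdine alone lowers counts as much as the producer does and iron loading restores them. Inhibition that needs the knockout present should prompt work on growth rescue, signalling and synergy. Pursue any shortfall by fractionating bulk cultures of both strains.

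Add these droplets to the design, and limit your claim to a requirement for the gene and low iron until a purified compound matches the producer.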